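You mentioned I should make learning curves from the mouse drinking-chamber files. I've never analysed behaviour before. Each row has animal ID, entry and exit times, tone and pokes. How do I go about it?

Plot each mouse's performance against its number of visits, using Excel, R or Python.

- Label each tone as rewarded or unrewarded from your protocol, and score each visit as 1 for any pokes or 0 for none.
- Sort by animal and entry time, then group into blocks of 100 visits.
- Average the scores for each tone in each block, which a pivot table does easily. This gives the hit rate (rewarded tone) and false alarm rate (unrewarded tone).
- Plot both lines, one graph per mouse. Learning appears as a widening gap, usually because false alarms fall.

Also make a histogram of visit duration (exit minus entry). Very brief visits without pokes are often just exploration, which lowers both lines and narrows the gap. If they form a distinct peak, set one cutoff just above it and drop all shorter visits, whatever the tone or response. Show the curves with and without them, since some quick exits are real avoidance.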